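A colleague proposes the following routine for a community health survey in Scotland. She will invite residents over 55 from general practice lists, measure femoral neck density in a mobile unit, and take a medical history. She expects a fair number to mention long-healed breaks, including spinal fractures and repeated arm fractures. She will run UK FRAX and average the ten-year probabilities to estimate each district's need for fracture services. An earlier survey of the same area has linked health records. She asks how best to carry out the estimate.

Review. The measurements are suitable, but check the scores by fracture history before averaging them. Among Manitoba adults referred for bone density scans, Canadian FRAX underestimates risk after clinical vertebral or multiple fractures more than two years old, even with density and previous fracture entered. The probable reason is that a yes/no answer conveys neither site nor number. There, the remedy is to multiply major osteoporotic probability by 1.3 after either history, and hip probability by 1.7 after two or more fractures. Hip fracture itself gets no multiplier.

Your residents are unreferred and your model is British, so treat this as a risk to investigate before borrowing any figures. If it applies, plain averages would understate need most in districts where those histories are common.

1. Record the site, date and cause of every fracture. Count those that were clinically diagnosed and followed low trauma, omitting the skull, cervical spine, hands, ankles and feet.
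2. Use the earlier survey for the check, provided it has baseline risk factors, bone density and ten years of follow-up. Set aside people who fractured in the two years before baseline.
3. Calculate their baseline UK FRAX probabilities with femoral neck density and fracture status included.
4. Sort them into five histories: none, hip, vertebral, another single fracture, and multiple fractures.
5. Estimate each group's ten-year incidence of major osteoporotic and hip fracture, treating death as a competing risk. Simply censoring deaths would inflate incidence and could create an apparent shortfall in the scores.
6. Divide each incidence by the group's mean prediction, and attach a confidence interval.

If the ratios are near one, keep the ordinary scores. If all five are raised similarly, recalibrate the model generally. If only the vertebral and multiple groups stand out, apply locally supported multipliers to those residents, and then calculate the district averages.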